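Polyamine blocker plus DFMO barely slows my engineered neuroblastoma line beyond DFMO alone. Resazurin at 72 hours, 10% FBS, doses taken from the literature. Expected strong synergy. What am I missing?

My best bet is that your medium supplies too little polyamine for uptake to rescue the cells from DFMO, leaving the blocker little to block. In order, I would check these:

1. There may be no rescue to reverse. FBS supplies low, variable polyamine levels, so add 1 µM spermidine. Include 1 mM aminoguanidine in every arm, because bovine serum amine oxidase converts spermidine into toxic products.

2. The doses may not suit your line. Titrate DFMO from about 0.1 to 5 mM against nontoxic blocker concentrations, since a maximal DFMO effect hides synergy.

3. The readout may be early or misleading. Depletion takes several doublings and is mainly cytostatic, while resazurin measures metabolism. Count nuclei at five to six days, seeding sparsely and refreshing treatments on day three.

4. The blocker may not inhibit uptake in your line, particularly if the engineering affects transport. Test labeled spermidine uptake after 48 hours of DFMO, with and without fresh blocker.

Start with vehicle, DFMO at 1 mM, blocker and the combination, each with and without spermidine. If spermidine restores growth and the blocker reverses that, run a dose matrix under those conditions and score Bliss synergy. Rescue that survives the blocker points to its dose or activity. If there is no rescue, compare with the parental line, as yours may import polyamines poorly.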